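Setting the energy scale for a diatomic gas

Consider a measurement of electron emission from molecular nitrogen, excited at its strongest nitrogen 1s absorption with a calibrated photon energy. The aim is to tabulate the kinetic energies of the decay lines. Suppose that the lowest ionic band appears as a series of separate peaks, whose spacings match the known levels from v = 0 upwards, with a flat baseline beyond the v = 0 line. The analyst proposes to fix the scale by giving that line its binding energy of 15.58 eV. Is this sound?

Resonant excitation can redistribute intensity within a band, sometimes so much that its vibrational origin can no longer be recognised. The first band of gaseous pyrrole at the carbon K-edge is an example. An analyst who takes an excited level for the origin then places all the kinetic energies too high. Where the origin is lost, the prominent peak of the least altered band is the first substitute to test.

In the nitrogen measurement, however, the origin is resolved and securely assigned in the resonant spectrum itself. Its binding energy is the difference between two fixed levels, one of the neutral molecule and one of the ion, and does not depend on the route between them. The line is therefore a valid reference even if it is weaker than in direct photoionisation.

The ordinary procedure applies. Fit the v = 0 line to find its apparent kinetic energy, KE_ref, and calculate Δ = (hν − 15.58 eV) − KE_ref. Combine the uncertainties of the fit, photon energy and reference value, then add Δ to every kinetic energy in the table.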